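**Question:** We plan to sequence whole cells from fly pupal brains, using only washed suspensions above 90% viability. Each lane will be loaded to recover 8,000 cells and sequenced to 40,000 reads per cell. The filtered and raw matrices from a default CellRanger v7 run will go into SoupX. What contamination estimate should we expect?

**Best answer:** Most people would fear RNA leaking from dying cells, but your washing and viability cutoff make heavy leakage unlikely.

I would look at the handover, where one program decides what counts as a sample and the next measures background within those samples. Any blanks that slip through consist entirely of background, so they can drag the estimate upward.

CellRanger v7 sometimes calls thousands of surplus low-UMI barcodes, probably empty droplets or damaged cells. Expect 0-10% if the calls are sound, but possibly several times more if they aren't. Correcting at that level would strip real expression from your neurons.

Compare each library's calls with 8,000, and plot a histogram of log UMIs per called barcode. If you find a surplus and a separate low peak, rerun with `--force-cells=9600`, about 20% above target. Part of that peak should remain, so raise the number if it vanishes. Then set a threshold at that library's trough, drop the barcodes below it unless they have distinctive markers, and recluster before running SoupX.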